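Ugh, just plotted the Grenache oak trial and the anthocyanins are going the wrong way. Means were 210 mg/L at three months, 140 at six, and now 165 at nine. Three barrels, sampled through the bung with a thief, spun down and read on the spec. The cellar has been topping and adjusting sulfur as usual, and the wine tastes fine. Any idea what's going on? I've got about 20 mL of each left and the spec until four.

My best bet is that the six-month reading was low because of sulfur. Anthocyanins shouldn't really climb in barrel, but SO2 bleaches them reversibly, so sampling soon after an addition gives a dip that recovers as free SO2 falls. That fits best if you read in plain wine or buffer, because strong acid largely removes the effect.

If you instead subtract bisulfite-resistant color from color in acid, suspect ordinary scatter first. As pigment polymerizes, that subtraction magnifies small shifts in either reading, so three barrels may not distinguish 140 from 165.

Next is topping with younger or darker wine. It would take about 10% of the barrel at 400 mg/L to lift 140 to 165, so routine topping probably only explains it if you sampled an unmixed layer under the bung. Then there are differences between runs, such as dilution, time in acid or haze.

Start the acid dilutions now, since they're slowest. Add 100 µL of spun wine to 5 mL of 1 M HCl in duplicate and read at 520 and 280 nm after three hours, or after one if that's all you have, keeping the timing identical. Include the topping wine and any retained six-month samples.

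Meanwhile, take three 2 mL portions per barrel. Leave one alone, add 20 µL of 10% acetaldehyde to another, and add 30 µL of 25% sodium metabisulfite to the third. After 45 minutes, read at 520 nm in a 1 or 2 mm cell, and at 700 nm for haze. The gain with acetaldehyde shows how much color SO2 is hiding, while the color surviving bisulfite is stable pigment, which should build with age. Repeat your usual assay too.

While those sit, check the sulfur and topping dates and plot each barrel separately. Higher free SO2 at six months supports bleaching, one barrel jumping suggests topping or sampling, and a repeat that misses 165 points to the assay. Barrels moving in different directions while stable pigment builds steadily suggest scatter. Today's wine alone can't prove what happened at six months, so if the records don't settle it, keep that point and flag it.

From now on, sample at mid-barrel before topping or sulfuring, and freeze a spare.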